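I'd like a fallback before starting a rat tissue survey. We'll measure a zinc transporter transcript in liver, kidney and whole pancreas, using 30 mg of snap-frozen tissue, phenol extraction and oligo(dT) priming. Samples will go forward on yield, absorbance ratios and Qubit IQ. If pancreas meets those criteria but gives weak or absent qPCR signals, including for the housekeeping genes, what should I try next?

One of your materials is far harsher on the analyte than the others, yet all face the same indirect checks. A test's good record on gentle material says little about whether it detects destruction elsewhere. If it doesn't, what was lost during preparation gets recorded as never having been there.

Pancreatic acinar cells are packed with RNase, and none of your criteria displays fragment size. Oligo(dT) priming adds to the risk, because a cut between the tail and your amplicon prevents that region from being copied. You could wrongly rank pancreas as barely expressing the transporter.

IQ shouldn't clear tissue like this until it has been checked against electrophoresis. It can give respectable scores to degraded, poorly amplifying RNA from neonatal pig islets, where days 0 and 1 are presumed bad and the RNA integrity number (RIN) runs around 2 to 3. That evidence is modest and the mechanism unproven, so for rat pancreas take it as a lead to test.

Before changing primers or enzymes, put RNA from all three organs on a Bioanalyzer. Then compare IQ, RIN and raw reference-gene Ct at equal input across pancreatic preparations ranging from intact to wrecked. High IQ alongside low RIN and late Ct would confirm the blind spot. Recollect anything below RIN 5, taking the pancreas first and homogenizing it immediately in lysis reagent, and aim for matching RINs of 7 or better across organs.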